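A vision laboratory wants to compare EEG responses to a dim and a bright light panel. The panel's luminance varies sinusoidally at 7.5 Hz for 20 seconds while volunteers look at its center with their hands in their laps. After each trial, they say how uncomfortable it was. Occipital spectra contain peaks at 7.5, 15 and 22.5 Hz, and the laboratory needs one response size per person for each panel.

Begin with an input proportional to sin(2πft). The visual system is nonlinear, so its output includes terms such as sin²(2πft) = [1 − cos(4πft)]/2, which oscillates at 2f. Cubic terms similarly contribute at 3f. One sensory response therefore spreads across several harmonics.

The recorded Fourier coefficient at harmonic k is X(k) = S(k) + T(k) + N(k), where S is sensory activity, T is task activity locked to the cycle, and N is noise. T matters when people continuously rate a stimulus near 0.1 Hz, because their judgments and movements repeat with it. One would then remove transients and use only the fundamental, unless the harmonics survived without rating.

Here a cycle lasts about 133 milliseconds, nobody moves in time with it, and the judgment comes afterward. T is effectively zero, so ordinary harmonic summation follows.

Average the trials for each panel and Fourier transform the 20 seconds to obtain amplitudes A. Estimate the background B from neighboring bins on both sides of each peak. Calculate R = Σ[A(kf) − B(kf)] for k = 1 to 3, using the same occipital electrodes for both panels.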